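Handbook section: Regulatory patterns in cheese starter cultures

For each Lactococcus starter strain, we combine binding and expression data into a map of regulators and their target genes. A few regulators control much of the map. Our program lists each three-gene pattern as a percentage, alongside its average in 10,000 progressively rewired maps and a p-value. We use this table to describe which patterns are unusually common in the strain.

The percentages signal that the program reports concentration, meaning a pattern's count divided by all connected three-gene subgraphs.

1. Choose count or concentration in advance, and calculate both. Rewiring changes the denominator, so they can support contradictory conclusions.
2. Make at least four runs from different seeds, retaining each map's counts. Progressive rewiring can linger among similar maps, which tends to inflate significance even with 10,000 samples.
3. Check that histograms, means, standard deviations and verdicts agree. Otherwise, rewire more before and between samples, and mark lasting conflicts unresolved. How often maps misbehave is unknown, so check every strain.
4. Calculate p = (b + 1)/(N + 1), where b of N rewired maps equal or exceed the observation. Converting z-scores is unsafe because the distribution may be skewed.
5. Multiply p by the number of patterns tested, and correlate their counts across maps, since several hits may be one finding.
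6. Record the statistic, settings, fold enrichment, p-value and range across runs, so readers can see what replicated. Anything run only once remains a candidate.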